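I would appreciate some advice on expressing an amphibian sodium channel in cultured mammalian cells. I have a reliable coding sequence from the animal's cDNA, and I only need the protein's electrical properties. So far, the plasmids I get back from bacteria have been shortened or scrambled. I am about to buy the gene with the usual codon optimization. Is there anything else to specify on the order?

Yes, specify your own sequence and tell the supplier not to optimize it. A channel gene that rearranges in bacteria can remain unstable after the usual optimization, which is aimed at protein yield. Swap every codon you can for its most dissimilar synonym, then remove any repeats or promoter-like motifs this creates. Aim for the lowest practical fraction of bases matching the native gene, with the translation unchanged. Experience with this fix is limited to a few frog channels, so verify your plasmid by full sequencing after regrowth.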